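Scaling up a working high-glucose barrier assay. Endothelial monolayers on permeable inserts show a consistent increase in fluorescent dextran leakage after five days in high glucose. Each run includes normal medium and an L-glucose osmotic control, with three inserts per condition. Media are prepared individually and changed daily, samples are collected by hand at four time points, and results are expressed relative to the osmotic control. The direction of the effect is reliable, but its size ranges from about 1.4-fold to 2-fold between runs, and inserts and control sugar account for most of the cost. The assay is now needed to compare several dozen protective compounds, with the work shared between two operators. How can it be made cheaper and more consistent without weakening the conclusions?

I would split the work into a lean screen and a fully controlled confirmation, and first remove the variation from media preparation. Make one batch of each medium per run from a common base and concentrated sugar stocks, then aliquot it for daily changes. Reserve single lots of serum, inserts and dextran, and use one cell bank at a fixed passage and seeding density.

Compare equimolar mannitol with L-glucose and normal medium in two or three bridging runs shared between the operators. L-glucose shares glucose's chemical reactivity, so normalizing to it could hide part of the effect. That may not happen in your cells, but suspect it if L-glucose causes more leakage than mannitol. Unless mannitol is the leakier control, use it throughout, as it is much cheaper, and keep L-glucose for confirmation. Use those runs to test feeding every 48 hours too. Check your existing time courses for one sampling time within the linear range that can replace all four.

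Screen each compound at one nontoxic concentration in duplicate inserts, repeated in an independent run. Give every plate three or four high-glucose vehicle inserts and as many osmotic controls, with matched solvent throughout. Normal medium and a cell-free insert are needed only once per run. Check resistance or baseline leakage before treatment, exclude poor monolayers by a preset limit, and randomize the rest.

Express protection as percentage rescue between that plate's high-glucose and osmotic controls, and retain the raw permeability values, since a shifting denominator may explain some of your spread. Include a reference protective compound if you have one, and set a minimum control separation beforehand. If the 1.4-fold runs cannot resolve half rescue, add replication. Each operator should handle whole plates, with each compound tested once by both, so operator differences cannot masquerade as compound effects.

For larger savings, price 96-well insert plates, which use less medium and suit multichannel pipettes but need revalidation. Impedance is a good first screen if you already have the instrument, although it does not measure dextran passage.

Confirm the best compounds with dose responses in three independent runs of the original assay, adding the mannitol control, compound in normal glucose, a cell count and a check for fluorescence interference.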